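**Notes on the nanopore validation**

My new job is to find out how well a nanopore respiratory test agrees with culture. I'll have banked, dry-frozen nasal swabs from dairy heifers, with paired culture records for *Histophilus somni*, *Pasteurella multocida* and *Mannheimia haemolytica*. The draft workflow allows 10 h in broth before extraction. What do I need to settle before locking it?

I should provisionally move the harvest to 14 h and test that choice on this bank. With dry-frozen deep nasopharyngeal swabs from feedlot calves, total 16S stops climbing at 10 h in aerated glucose broth, yet *H. somni* DNA in at least some positives peaks four hours later. Ten hours sorts positives from negatives fairly well there, but waiting typically gives at least triple the depth. That might help my borderline calls, though heifer nasal swabs could behave differently.

I'll put four culture positives and one negative into 14 mL each of brain heart infusion with 1% glucose, vigorously stirred at 35°C under air-permeable seals. The organism's usual need for CO₂ is no reason to dismiss this broth. From 1 mL pellets at 0, 8, 10, 12, 14 and 16 h, I'll get qPCR copies per mL for all three species, keeping each swab's curve apart.

If *H. somni* never beats baseline, I could wrongly blame the sequencer, so I'd try supplemented broth in 5% CO₂ first. If it climbs, I'll lock the hour when the three targets are jointly highest.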